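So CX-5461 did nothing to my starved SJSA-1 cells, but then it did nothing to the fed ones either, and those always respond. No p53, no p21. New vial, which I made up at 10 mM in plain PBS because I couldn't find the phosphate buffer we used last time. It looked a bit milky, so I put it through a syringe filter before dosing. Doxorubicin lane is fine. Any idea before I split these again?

You almost certainly filtered out the drug. CX-5461 is barely soluble at neutral pH, so the milkiness was undissolved compound, which stayed on the membrane. The doxorubicin lane shows that the cells' p53 response and your blot are fine. Split them as usual and discard the filtered stock, since its concentration is unknown.

1. Make 50 mM NaH2PO4 at pH 4.5, the usual vehicle and probably what you used before. That is 0.30 g of anhydrous monobasic sodium phosphate, or 0.345 g of the monohydrate, in 50 mL water. Check the pH and filter-sterilise it before adding drug.
2. Dissolve fresh powder at 10 mM, which is about 5.1 mg/mL for the free base. Vortex and allow time for it to clear completely, sonicating briefly if needed. If it stays cloudy, recheck the pH or dilute to 5 mM with the same buffer.
3. Freeze single-use aliquots, protected from light. When dosing, mix quickly into warm medium and check for precipitate under the microscope.
4. Test it on spare fed cells from this split, using vehicle, your usual dose, 1 µM and doxorubicin. Add the old stock if any remains. Blot for p53 and p21 at your usual time, or after 24 hours.
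5. Repeat the starvation comparison once the fed cells respond. This run tells you nothing about starvation, because neither group received a meaningful dose.

If you have any unfiltered suspension left, you may be able to rescue it by bringing it gradually to about pH 4.5 with dilute HCl, though I'd use that only for a pilot. If the whole vial went through the filter, reorder now. Meanwhile, 5 nM actinomycin D will let you check the ribosomal stress response in fed and starved cells.

Should a clear, fresh stock also fail, measure 47S pre-rRNA by qPCR after two hours at 1 µM. If it falls with actinomycin D but not CX-5461, ask the supplier to replace the lot.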